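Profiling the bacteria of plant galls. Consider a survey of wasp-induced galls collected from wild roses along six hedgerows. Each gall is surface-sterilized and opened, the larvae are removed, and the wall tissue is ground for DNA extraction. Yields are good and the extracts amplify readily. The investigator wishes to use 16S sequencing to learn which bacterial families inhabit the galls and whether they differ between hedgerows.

Chloroplasts and mitochondria carry rRNA genes resembling those of bacteria, and these swamp ordinary 16S libraries. Begin with the chloroplast-discriminating V5–V7 pair 799F/1193R, gel-purify the bacterial band away from the longer mitochondrial product, and sequence a pilot. This approach can virtually clear host reads from poplar or olive yet leave over 90% in galls. Because laboratories disagree and band size proves little, only classified reads settle the matter.

Where host reads persist, design a blocking oligo for each organelle responsible. It should match the rose rRNA gene exactly, match bacteria poorly, have a higher melting temperature than the primers and end in a non-extendable 3′ C3 spacer. Supply blockers in the first PCR, optimizing annealing temperature and dose from a five- to tenfold excess, and retain size selection. Blocking both organelles may lift the bacterial share about twentyfold, although most reads will probably still be rose.

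Verify enrichment and taxon retention on about three extracts, with and without blockers, beside a blank. Then obtain at least D/f filtered reads per gall, where D is the bacterial depth that saturates rarefaction and f is the lowest bacterial fraction.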